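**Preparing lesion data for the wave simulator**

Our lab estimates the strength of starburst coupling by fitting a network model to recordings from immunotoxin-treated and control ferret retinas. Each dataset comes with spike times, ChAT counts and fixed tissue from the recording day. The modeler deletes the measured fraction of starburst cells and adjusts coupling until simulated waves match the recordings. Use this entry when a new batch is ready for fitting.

1. Stain eccentricity-matched vertical sections for calretinin before fitting. Even with a starburst-selective antibody, horizontal cells may die as extensively as the target, unseen by ChAT.
2. Count classes separately in every layer, because totals hide sparse populations. Record each loss as 1 − (treated density / control density), and confirm horizontal cell deficits with calbindin.
3. Withhold the starburst-only fit if another class is substantially reduced, since the coupling estimate would absorb any effects of that damage.
4. Recheck each new preparation, because evidence on when this occurs is thin.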